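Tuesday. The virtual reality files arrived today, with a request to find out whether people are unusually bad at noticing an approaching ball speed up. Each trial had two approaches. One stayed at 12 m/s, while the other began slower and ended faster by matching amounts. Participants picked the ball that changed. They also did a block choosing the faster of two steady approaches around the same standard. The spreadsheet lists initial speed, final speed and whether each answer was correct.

What could a participant get away with here? If a ball goes from 10 to 14 m/s, they need only see that it finishes faster than the 12 m/s ball. That cue is 2 m/s, although the jump is 4. Scoring jumps would double this person's threshold, and dividing by 10 would penalise them again.

I'll therefore add a column for (final speed − 12)/12 and fit accuracy against it. The steady block gets (test speed − 12)/12. Both stay in world speeds, since retinal speed changes during any approach, and I'll read both curves at 75% correct.

Then I want each person's ratio of change threshold to steady threshold, with a confidence interval. Under equal, independent Gaussian noise, judging final speeds predicts 1, and comparing the two balls' changes predicts 0.71. I'll suggest a deficit only if the ratio sits reliably above 1. Whole jumps can go in a labelled supplement.

Evidence on which cue people use is thin. To isolate the jump itself, I'd vary base speeds widely between approaches next time.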